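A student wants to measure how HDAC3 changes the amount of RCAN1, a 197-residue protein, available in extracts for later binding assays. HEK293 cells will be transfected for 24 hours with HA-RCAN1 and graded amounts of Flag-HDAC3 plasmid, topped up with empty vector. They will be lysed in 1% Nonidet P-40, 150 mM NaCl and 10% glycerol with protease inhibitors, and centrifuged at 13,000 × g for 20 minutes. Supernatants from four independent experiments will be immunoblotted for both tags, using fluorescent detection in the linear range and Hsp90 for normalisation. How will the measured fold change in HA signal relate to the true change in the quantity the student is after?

Mild detergent lysis followed by blotting the supernatant was developed for soluble cellular proteins. When used to report total cellular protein, it silently assumes that the same fraction is extracted in every sample. RCAN1 is largely soluble, but it can aggregate when overexpressed, and HDAC3 might shift some into or out of the pellet. If the extracted fraction rose from 40% to 80%, you would see a doubling with no change in total protein. However, your student wants the amount available in extracts for binding assays, and that amount really would have doubled. The supernatant is the right material to measure, so even a large solubility shift introduces no error here.

The blot also relies on signal being proportional to protein. A 197-residue protein with a short tag transfers well under ordinary conditions, and any constant fractional loss cancels in a ratio. The HA epitope contains no lysine for HDAC3 to deacetylate, so its recognition should not change with dose, and fluorescent detection in the linear range takes care of saturation.

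Normalisation assumes that Hsp90 stays steady. Deacetylases can affect Hsp90 acetylation and activity, but what matters here is its abundance. A 20% drift would bias the ratio by roughly that much, and Hsp90 is so abundant and long-lived that a substantial change after 24 hours of HDAC3 expression is unlikely. A total-protein stain on the same membrane would readily confirm this.

The normalised HA fold change should therefore match the true fold change in soluble HA-RCAN1 per unit of extract, within ordinary blotting error. The student can proceed as planned, using the same lysis and spin for the binding assays. The pellet would need examining only for a further claim about total cellular RCAN1 or the reason its level changes.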